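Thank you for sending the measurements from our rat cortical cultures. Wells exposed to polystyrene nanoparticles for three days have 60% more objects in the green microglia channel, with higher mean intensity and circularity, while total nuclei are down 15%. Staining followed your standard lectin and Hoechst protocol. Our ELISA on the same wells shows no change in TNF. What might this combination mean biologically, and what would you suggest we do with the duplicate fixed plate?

My first suspicion is that existing microglia have rounded up and become easier to detect. In rat cortical cultures with an astrocyte layer, IB4 lectin stains round, activated microglia brightly but can miss ramified ones. A response to particles or dead cells could therefore give more numerous, brighter, rounder objects without any new cells, though proliferation remains possible. Unchanged TNF doesn't exclude this, since phagocytosis can occur without it and an early peak could have passed.

Some of the extra objects may not be microglia, though. Were the nanoparticles fluorescently labeled? Many polystyrene beads are green, and aggregates or particle-filled cells would give the same pattern. Even unlabeled aggregates may adsorb lectin. Modest toxicity would also fit the 15% loss of nuclei if it repeats across preps. Dying cells and debris are round and can bind lectin or autofluoresce.

If the duplicate plate is unstained, image it first with the original green settings. Objects appearing only in treated wells would indicate particle fluorescence or induced autofluorescence. Then stain with Hoechst and Iba1 using a far-red secondary, counting Iba1-positive cells of any shape with an intact nucleus. Add lectin only if green is clean, and use NeuN in red, if that channel is clean too, to see whether neurons are being lost. More Iba1-positive cells would support real expansion. Unchanged numbers with a larger round, lectin-bright fraction would suggest activation, which you could check with MHC II or IL-6. Neither changing would point to particles or debris.

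Meanwhile, reanalyze the existing images, requiring a nucleus in each green object and scoring condensed nuclei separately. Next time, include cell-free particle wells with and without lectin, a particle-free supernatant control for preservatives, and a TNF spike recovery, since polystyrene can adsorb cytokines.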